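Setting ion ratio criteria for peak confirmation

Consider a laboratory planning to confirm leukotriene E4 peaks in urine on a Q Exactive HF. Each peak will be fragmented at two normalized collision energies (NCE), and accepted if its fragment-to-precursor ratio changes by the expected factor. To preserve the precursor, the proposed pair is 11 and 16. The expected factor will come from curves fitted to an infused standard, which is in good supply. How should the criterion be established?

A two-energy criterion is useful only if the two spectra differ. For lipid mediators on the Q Exactive HF, ion proportions are often nearly invariant below about NCE 18, so 11 and 16 are liable to supply the same evidence twice. Worse, a fitted curve that slopes across this region can predict a change that never occurs, causing authentic peaks to be rejected.

The analyst should first sweep the standard from 10 to 60 in increments of one, collecting about 16 scans at each value. This requires roughly two minutes. Ions are extracted within 5 ppm, divided by the total intensity in their scan, and plotted against energy before any fitting. The plot shows whether this analyte has a plateau and where it ends.

If the measured ratios at 11 and 16 are clearly different and reproducible, the pair can stand. If both lie on a plateau, move at least one above the edge, choosing settings where both ions are readily measurable. Calculate the expected factor from measured intensities for any plateau setting, and take fitted values only for settings above the edge.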